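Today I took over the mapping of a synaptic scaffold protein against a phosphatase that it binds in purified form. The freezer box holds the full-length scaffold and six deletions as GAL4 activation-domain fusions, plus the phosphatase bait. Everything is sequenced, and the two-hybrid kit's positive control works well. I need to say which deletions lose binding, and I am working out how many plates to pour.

Ordinarily I would streak three colonies per deletion, but that assumes all co-transformants act alike. A true pair can light up only 5–20% of them. At 10%, three picks come up empty with probability 0.9^3, or 73%, and I could declare a dispensable region essential. The kit control wouldn't warn me, and a pooled inoculum would blur the responders into weak growth.

I can't tell whether this pair is affected, since the evidence for the effect is slim. I'll therefore count responders among 100 full-length colonies first. Catching even one with 95% probability takes ln(0.05)/ln(1 − p) colonies, which is 59 if the fraction p is 5%.

Because losses are my result, I'll pour enough for 100 separate patches per deletion and per empty-vector control, bait and prey alike, on both quadruple-dropout X-α-Gal and double-dropout plates. On day four I'll tally blue growers over viable patches. A positive needs an excess by Fisher's exact test that repeats in another transformation, plus a pull-down if responders are scarce. Zero in 100 means "not detected", below roughly 3%.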